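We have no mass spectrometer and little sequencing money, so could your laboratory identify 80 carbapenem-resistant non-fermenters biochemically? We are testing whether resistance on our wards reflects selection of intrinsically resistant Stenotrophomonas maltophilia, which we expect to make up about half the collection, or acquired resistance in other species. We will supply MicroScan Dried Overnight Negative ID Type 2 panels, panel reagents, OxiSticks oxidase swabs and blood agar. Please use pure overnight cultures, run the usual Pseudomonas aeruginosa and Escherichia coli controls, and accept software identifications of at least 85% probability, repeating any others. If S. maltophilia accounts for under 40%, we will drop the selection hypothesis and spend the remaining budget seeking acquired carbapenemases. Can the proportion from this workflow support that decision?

The decision requires that a collection containing about half S. maltophilia should rarely be reported as under 40%. With 80 isolates, the expected count is 40, and the hypothesis is dropped at 31 or fewer.

Sampling alone is tolerable. For independent isolates, the standard deviation is about 4.5, giving roughly a 3% chance of falling below the cutoff. Pure overnight cultures deal with mixed or aged inocula, and the controls check that the reagents work.

It must also be true that S. maltophilia is reliably given its own name. The oxidase result is obtained separately and entered into the identification, and the species is traditionally described as oxidase-negative. Yet some isolates test positive, with the result depending on reagent, medium and reading time. Nothing stated establishes how these isolates will react on OxiSticks from blood agar. If the database expects a negative, a positive entry could steer the identification towards another non-fermenter.

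The safeguards would not reliably catch this. P. aeruginosa and E. coli can give correct positive and negative reactions regardless of how S. maltophilia behaves. The 85% threshold ranks candidates given the entered results, so a wrong name can pass, and repeating a doubtful identification is likely to reproduce the same oxidase reaction.

The error rate is unknown, but it need not be large to matter. If one in five S. maltophilia were misnamed or left unresolved, a true 50% would become an expected 40%, and the hypothesis would be wrongly dropped almost half the time. A ward clone sharing the reaction could make the loss greater. The remaining budget would then go on seeking acquired carbapenemases in isolates already resistant through their intrinsic L1 enzyme.

The proportion from the unmodified workflow therefore cannot safely support the decision. The panels should be run with two precautions. First, every oxidase-positive profile should also be interpreted with oxidase entered as negative, which uses no extra panels, to flag possible S. maltophilia. Second, flagged or unresolved isolates should be confirmed independently of oxidase, for example by a species-specific PCR, since changing the entry does not itself prove identity. The 40% rule should be applied only to that corrected count.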